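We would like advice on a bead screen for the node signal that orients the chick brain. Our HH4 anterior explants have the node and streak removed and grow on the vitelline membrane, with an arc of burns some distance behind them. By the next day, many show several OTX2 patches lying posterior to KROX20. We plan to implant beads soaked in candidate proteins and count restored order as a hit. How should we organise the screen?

Patterns like yours commonly arise when the cut splits the neural plate and the explant has room to spread. The halves fold independently, grow forwards, collide and protrude backwards into the slot, carrying OTX2 behind KROX20. You may therefore have no polarity defect to rescue, and a bead that merely obstructed movement could score as a hit. Establish a sound baseline first.

1. In filter-paper (EC) culture, cut just ahead of the node and any emerging axial mesendoderm. Continue along both sides of the streak beyond the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. Lift out that tissue and clear away yolk and saline.
3. Bring the two sides into contact with an eyelash knife.
4. Replace your arc with a complete ring of small burns close to the explant, using a soldering iron at about 250°C. This restrains the spreading extraembryonic tissue. Steps 3 and 4 matter most and belong together.
5. Recheck contact, note the original axis and incubate for about 24 hours. Alongside, culture tightly confined intact embryos and stage-matched explants with their nodes.
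6. Stain for CHORDIN as well as OTX2 and KROX20. Analyse CHORDIN-positive explants separately, expecting a fifth to a quarter at your stage. Roughly a third of explants may lack KROX20 and cannot be scored for order.

No burn distance or inversion rate has been established, as the evidence consists of example movies and stains. Try several distances to find one that keeps the seam closed without scorching, and film both setups.

If healed, CHORDIN-negative explants show OTX2 in front, drop the screen for restored order. The node is then dispensable for coarse order after excision, although it may have acted earlier. If a defect persists without backward movement, test your candidates against control beads in closed, tightly confined explants.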